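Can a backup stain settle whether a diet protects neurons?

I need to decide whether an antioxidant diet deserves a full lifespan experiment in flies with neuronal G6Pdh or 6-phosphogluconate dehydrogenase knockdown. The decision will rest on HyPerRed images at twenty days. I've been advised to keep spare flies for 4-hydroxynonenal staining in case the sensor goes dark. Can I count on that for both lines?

Best answer: You can for G6Pdh only. At twenty days, calyx 4-hydroxynonenal divided by N-cadherin rises with that knockdown. It doesn't rise with 6-phosphogluconate dehydrogenase knockdown, although both cause neurodegeneration, so low staining there cannot demonstrate protection.

Keep the spares, because sensor loss, though anecdotal, could cost you the endpoint. Use HyPerRed only if every genotype on each diet exceeds sensorless background and responds reversibly to oxidant at twenty days. Pursue the diet if it reduces staining and degeneration in the G6Pdh line, or histological degeneration in the other.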